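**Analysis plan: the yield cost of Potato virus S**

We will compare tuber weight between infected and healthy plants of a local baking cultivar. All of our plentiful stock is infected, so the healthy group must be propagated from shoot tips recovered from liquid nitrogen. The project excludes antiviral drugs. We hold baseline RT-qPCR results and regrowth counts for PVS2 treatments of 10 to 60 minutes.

The comparison requires a truly virus-free founder, which none of our existing timings is likely to supply. The best-growing treatment probably spares infected cells, and using its regenerants as healthy controls could make the virus appear harmless.

We will instead prolong PVS2 treatment until organized shoots arise from only about 3–5% of frozen tips, locating that point among 120, 135 and 150 minutes at 22°C. Poor regrowth caused by a short soak will not qualify, since it is not expected to remove the virus. Nor will we rely on a modest extension or omit freezing.

Support for this target is limited, so we will cautiously assume 3% regrowth with one third clean. The resulting yield of 0.01 calls for ln(0.05)/ln(0.99), or about 300 tips, for a 95% chance of at least one founder.

A line will enter the healthy group only after negative RT-qPCR at three months and after another three in the greenhouse. We will then estimate the difference in mean tuber weight, stating how few founders it represents. If none qualifies, the comparison will be postponed.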